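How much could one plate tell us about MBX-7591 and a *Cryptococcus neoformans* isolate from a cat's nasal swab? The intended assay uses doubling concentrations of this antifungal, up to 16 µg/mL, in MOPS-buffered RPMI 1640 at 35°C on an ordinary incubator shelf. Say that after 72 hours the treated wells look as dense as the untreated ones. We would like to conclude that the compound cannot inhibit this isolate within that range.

Dense wells would establish only that the minimum inhibitory concentration (MIC) exceeds 16 µg/mL in air. Two kinds of compound give that reading: one that is inactive, and one that needs a condition the plate lacks. In *C. neoformans* broth assays, MBX-7591 is of the second kind. It is weak in air and inhibitory near 2 µg/mL in 5% CO2, although the mechanism is unexplained.

To distinguish the two possibilities for this isolate, we must change the gas and nothing else. It follows that we need two identical plates, seeded from one suspension at 1,000 cells/mL and covered with gas-permeable film. One spends 72 hours at 35°C in air, and the other does so in 5% CO2.

A clear well implicates the drug only if untreated cells thrive beside it, so each plate needs its own controls and a steady pH. Since a twofold difference can be scatter, we require a reproducible drop of fourfold or more to credit CO2.

We therefore state both MICs, and call the compound inactive over this range only if neither plate shows inhibition.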